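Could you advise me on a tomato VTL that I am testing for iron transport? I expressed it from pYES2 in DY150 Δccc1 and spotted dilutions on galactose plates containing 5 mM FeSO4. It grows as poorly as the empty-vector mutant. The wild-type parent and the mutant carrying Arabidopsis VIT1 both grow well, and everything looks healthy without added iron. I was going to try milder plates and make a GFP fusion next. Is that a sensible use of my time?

Yes, go ahead with lower iron and the fusion. Changing strains would come first if your negative came from BY4741, where a VTL can fail despite rescuing in DY150. You are already using DY150, so that concern does not apply.

Repeat the spots at several concentrations below 5 mM, looking for any advantage over the empty-vector mutant. Use the fusion to check that the protein accumulates and to see which membrane it reaches. If there is still no rescue, report no complementation in DY150 under these conditions. Transport in tomato remains possible.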